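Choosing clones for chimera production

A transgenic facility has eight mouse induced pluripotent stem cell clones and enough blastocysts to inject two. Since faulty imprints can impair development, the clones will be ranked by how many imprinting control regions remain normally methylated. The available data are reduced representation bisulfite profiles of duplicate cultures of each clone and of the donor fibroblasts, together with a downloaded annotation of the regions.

Check the annotation before ranking. Its intervals may split or cut short an imprinted region, so strict overlap can discard nearly all evidence of loss and let a defective clone pass. Plot all covered CpGs within, between and 1–2 kb around the intervals. Where adjoining sites are about 50% methylated in fibroblasts and reproducibly depleted in a clone, merge or extend through that run and no further. Then average all adequately covered CpGs, using identical boundaries for every clone. Confirm any revision that changes your choice with an allele-specific assay.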